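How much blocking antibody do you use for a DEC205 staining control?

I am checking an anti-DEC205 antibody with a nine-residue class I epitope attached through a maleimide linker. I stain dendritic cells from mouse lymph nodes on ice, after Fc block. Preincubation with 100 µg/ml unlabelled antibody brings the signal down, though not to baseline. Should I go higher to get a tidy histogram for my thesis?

More antibody will not help if the remainder comes from your peptide. Coupled minimal epitopes can stick to dendritic cells despite the cold, whether or not DEC205 is present. The evidence covers only one epitope, so check directly. Add 15 µM free peptide 15 minutes before staining, with and without your receptor block, and run a peptide-loaded isotype alongside. If the leftover signal and isotype staining both collapse, remake the reagent with a longer peptide or genetically fused antigen. Attached oligonucleotides create a separate binding route, so compete those too if you use them.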